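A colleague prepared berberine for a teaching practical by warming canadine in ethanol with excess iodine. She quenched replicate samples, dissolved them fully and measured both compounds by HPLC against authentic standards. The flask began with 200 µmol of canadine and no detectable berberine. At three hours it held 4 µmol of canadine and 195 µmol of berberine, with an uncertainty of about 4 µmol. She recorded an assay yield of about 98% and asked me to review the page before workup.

Her endpoint and calculation are sound. Stopping when canadine has gone is risky when broth is heated without an added oxidant. There, substrate vanishes well ahead of product formation, and the gap probably represents intermediates that need many more hours to finish. The warning sign is that far more substrate has been consumed than product has appeared.

She used an oxidant and, decisively, her amounts add up. Substrate consumed is 200 − 4, or 196 µmol, and product formed is 195 µmol. The 1 µmol difference lies within measurement uncertainty, leaving no appreciable reservoir for longer heating to convert. The long incubations used for broth have no bearing on this flask.

The usual calculation therefore applies. Yield is final product minus initial product, divided by initial substrate, which gives (195 − 0)/200, or about 98%, with an uncertainty of roughly two percentage points. I told her to quench the batch now, isolate the salt as planned and record the isolated yield separately after drying and checking purity.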